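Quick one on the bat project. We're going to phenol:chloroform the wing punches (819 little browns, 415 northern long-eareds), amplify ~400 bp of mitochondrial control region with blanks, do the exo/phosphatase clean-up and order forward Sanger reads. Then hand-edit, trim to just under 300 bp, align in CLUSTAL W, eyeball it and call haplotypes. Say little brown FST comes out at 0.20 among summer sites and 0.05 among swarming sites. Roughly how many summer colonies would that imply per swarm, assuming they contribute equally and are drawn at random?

The simple reading is about four. Pooling k equal, randomly drawn colonies divides the among-site variance in haplotype frequencies by k, so k is roughly 0.20/0.05.

Could forward-only reads undo that by creating false haplotypes? Errors would have to be common or concentrated in one type of site. Hand-edited Sanger reads trimmed to under 300 bp should have very few, and the odd false singleton barely moves FST, which mostly reflects common haplotypes. Summer and swarming samples also share the same workflow, so miscalls won't produce a fourfold contrast.

The estimate holds at roughly four summer colonies per swarm, as an effective number under your assumptions.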